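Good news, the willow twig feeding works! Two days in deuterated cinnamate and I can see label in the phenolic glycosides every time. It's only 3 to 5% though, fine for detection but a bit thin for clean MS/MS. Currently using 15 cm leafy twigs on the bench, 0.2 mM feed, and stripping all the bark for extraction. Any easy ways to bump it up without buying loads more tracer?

Your easiest gain is probably to extract only the youngest tissue. Older bark holds a large store of unlabeled phenolic glycosides, so stripping the whole twig dilutes what was made during the feed. Choose actively growing shoots and take the bark from the top 3 to 5 cm. Extract the tip and expanding leaves separately, as they may be better still if they contain your compounds. Rinse and keep the bottom 2 cm too, since tissue near the cut can capture a lignin precursor and leave little for the top. That may not hold for cinnamate in willow, so check both ends before settling on one.

Next, put the same tracer into less plant. Use shoot tips about 8 cm long and remove all but one or two mature leaves, which otherwise draw off much of the feed. Recut under water and stand each in 1 to 2 mL in a narrow tube, topping up before it runs dry. Move them from the bench to growth lights, at roughly 150 to 250 µmol per square meter per second for 16 hours a day, to keep them growing. Wrap the tubes in foil to limit cinnamate isomerization.

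If that saves enough solution, extend the feed to four or five days, replacing it daily and trimming the base if uptake slows. I'd stay at 0.2 mM for now, since more cinnamate can stress the shoots or end up in side conjugates. Finish with a few hours on water to carry in the last of the tracer.

For the next run, try three short shoots for two days and three for five, analyzing tips, upper bark and bark from the bottom 2 cm separately. That shows what both tissue choice and time buy you. If everything stays near 5%, sprout dormant cuttings and feed the new shoots as they emerge, so that much of the pool is made with tracer present.

You may also get cleaner spectra from your existing extracts. If the products retain four or five deuteriums, target the labeled precursor with an isolation window of about 1 m/z and a longer accumulation time. Allow for it eluting slightly before the unlabeled peak on reversed phase.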